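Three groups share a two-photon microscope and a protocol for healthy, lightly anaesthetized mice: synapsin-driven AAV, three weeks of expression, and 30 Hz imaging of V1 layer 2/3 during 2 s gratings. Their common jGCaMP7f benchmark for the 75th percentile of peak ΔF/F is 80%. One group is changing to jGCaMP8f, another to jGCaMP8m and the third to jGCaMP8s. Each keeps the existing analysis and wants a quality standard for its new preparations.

**Question 1. What score should each group expect?**

Multiply 80% by the indicator's approximate ratio to jGCaMP7f for this stimulus and frame rate. The factors are 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, giving roughly 30%, 70% and 150%. One shared standard would reject good jGCaMP8f preparations and pass weak jGCaMP8s ones.

**Question 2. All three outperform jGCaMP7f on single spikes. How can two give smaller peaks?**

Gratings evoke spike trains, during which faster decay and greater linearity probably reduce build-up. Frames 33 ms apart also miss fleeting maxima. To test the sampling loss, record a narrower field at about 120 Hz and compare peaks before and after retaining every fourth frame, doing likewise for blank periods.

**Question 3. Can the predictions serve as pass marks?**

No, they are approximate centres based on sparse evidence. Each group should set limits from per-animal scores of healthy mice expressing its own indicator, choosing responsive cells by ANOVA at P < 0.01. A new stimulus or frame rate requires a newly measured ratio.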